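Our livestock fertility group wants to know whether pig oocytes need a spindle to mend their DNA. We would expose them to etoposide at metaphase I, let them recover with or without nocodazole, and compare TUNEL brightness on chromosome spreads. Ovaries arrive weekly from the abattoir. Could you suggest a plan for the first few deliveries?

Spend the first delivery running TUNEL and comet assays side by side. In mouse oocytes, recovery in nocodazole lowers TUNEL further while substantial damage persists, and drug-only and immediate controls miss this. It is not established in pigs.

Collect undamaged, freshly damaged and recovered oocytes, with and without the drug. For each assay, calculate the fraction remaining as (recovered − undamaged)/(freshly damaged − undamaged). If both rank the groups alike, keep TUNEL for this condition. If nocodazole gives lower TUNEL but equally long or longer tails, measure recovery by comet.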